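## Cytosolic bPAC also dorsalises GPR161-null organoids

In human forebrain organoids ventralised by loss of the Hedgehog inhibitor GPR161, prolonged activation of bPAC, a light-driven cyclase that makes cAMP, reduces ventral progenitors whether the enzyme is targeted to primary cilia or left in the cytosol. Cells with the ventral markers NKX2.1 and NKX2.2 decline with both constructs, with no clear difference between them, although equal potency isn't established. Raising cAMP globally with continuous 500 nM forskolin also reduces ventral progenitors.

This matters when a strongly expressed, untargeted cyclase serves as the control for a targeted one in a long experiment. Hedgehog signalling drives ventral fate, and if you assume that only cAMP made in cilia restrains it, you will expect the illuminated cytosolic line to stay as ventral as the parental mutant. That line is itself a treatment. Using it as a negative control can hide a real effect of ciliary bPAC, and harvesting it yields fewer ventral progenitors than planned.

One possible reason is that sustained cAMP production spills into cilia. Alternatively, cAMP outside cilia may act in these progenitors even at low doses, so dimming the light may not restore specificity.

## Conditions that produce the effect

The effect occurs with bPAC(F198Y) expressed from the strong CAG promoter and lit at 470 nm for 100 ms every two minutes over two weeks. Light alone does not shift fate. Wild-type bPAC is active enough in darkness to partly restore dorsal fate. The F198Y variant is a workable alternative, though it retains low dark activity.

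Whether the effect extends to brief stimulation, weaker expression, other tissues or other causes of ventralisation isn't established, so do not assume that the cytosolic line is inert there. It is a sound negative control where compartment specificity has been shown in your system at your dose and duration.

## Compare the cytosolic line with its parent

Grow the cytosolic-bPAC line beside its parental line without bPAC, light both at your planned dose and duration, and count the NKX2.1- or NKX2.2-positive fraction. A lower fraction in the cytosolic line means that it is not an inert control.

## Plan for an active cytosolic cyclase

As a first approach, treat a strongly expressed, chronically lit cytosolic cyclase as a dorsalising treatment, and measure each construct's light response against its own dark cultures. Read rescue by ciliary bPAC as showing that it is sufficient, without concluding that the cAMP must come from cilia. In GPR161-null organoids, expect fewer ventral progenitors in both lit lines, and collect those cells from the parental mutant if you need them.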